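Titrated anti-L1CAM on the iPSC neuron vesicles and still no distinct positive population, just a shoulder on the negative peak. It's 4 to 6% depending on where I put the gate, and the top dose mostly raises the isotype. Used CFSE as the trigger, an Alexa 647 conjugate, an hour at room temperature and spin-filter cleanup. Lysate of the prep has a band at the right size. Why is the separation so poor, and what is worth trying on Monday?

Most likely there are too few L1CAM molecules per vesicle to clear the background. A small EV may carry only a handful, which gives a shoulder even when staining works. A higher antibody concentration won't help, as your isotype shows, and I wouldn't report 4 to 6% yet. The band doesn't establish surface abundance, since it could come from a few vesicles or co-isolated soluble L1CAM.

I'd work through these in order:

1. Improve signal over background. Use the dose with the best separation from isotype, spin the antibody at about 16,000 g for 10 minutes, and compare one hour with overnight at 4°C. Acquire at the lowest flow rate. A PE conjugate is worth trying if you have good yellow-green excitation.
2. Check the epitope. The clone must recognise the native extracellular domain, as 5G3 does. Stain live neurons to confirm, and check whether your blot antibody detects the cytoplasmic tail instead.
3. Check the trigger. CFSE background can swell the negative peak, while weakly labelled EVs are missed. Run dye without EVs through the whole protocol, and try triggering on Alexa 647, comparing counts per microlitre.
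4. Change the cleanup. Spin filters can lose vesicles while retaining aggregates, and IgG is largely retained at cutoffs of 100 kDa or less. Compare with a small size-exclusion column or a 100-fold or greater dilution without washing.

On Monday, stain the live neurons first, then split one prep between your current cleanup and size exclusion. Include isotype, antibody-only, CFSE-only EV and detergent controls (0.1% Triton X-100), plus CD81 in the same fluorophore. Weak CD81 points to sensitivity or processing. Clear CD81 and bright neurons suggest L1CAM really is scarce on the vesicles. Before settling on that, try a quarter of the vesicles or four times the staining volume at the same antibody concentration, with matched isotypes, and see whether the percentage rises. Small, crowded reactions can undercount CD63 while CD81 looks fine, though whether L1CAM behaves this way is unknown.

If the shoulder persists, exceeds the isotype and disappears with detergent, report it as events above a stated MESF threshold. For firmer evidence, capture on CD81/CD63 beads and detect L1CAM, which pools the signal from many vesicles.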